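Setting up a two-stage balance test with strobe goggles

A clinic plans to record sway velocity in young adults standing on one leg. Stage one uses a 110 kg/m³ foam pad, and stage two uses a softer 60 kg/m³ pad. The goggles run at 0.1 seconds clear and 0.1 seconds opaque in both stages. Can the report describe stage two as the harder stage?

Yes. Doubt about ranking arises when the step depends on lengthening the goggles' opaque phase, because a higher setting can fail to increase sway on a firm surface. Here the timing is identical in both stages, at 50% occlusion and 5 Hz. The step comes from the foam, and moving from firmer to softer pads such as these does increase difficulty. Leave the goggles as they are, record sway velocity and any failed attempts on each pad, and report stage two as the harder stage.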